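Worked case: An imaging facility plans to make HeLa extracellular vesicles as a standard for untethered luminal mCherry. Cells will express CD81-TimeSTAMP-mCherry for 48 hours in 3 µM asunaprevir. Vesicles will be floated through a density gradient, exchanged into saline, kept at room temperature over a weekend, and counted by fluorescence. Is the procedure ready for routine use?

Fluorescent protein aggregates might be mistaken for vesicles, but flotation largely separates them.

The weaker point is that the product must finish making itself after purification. A reaction arrested during packaging may stay arrested, since washing a particle does not necessarily restore the conditions under which its contents were active.

The unfinished step here is cleavage of the TimeSTAMP linker. In HEK293-derived vesicles carrying CD63-anchored Cre, production with asunaprevir leaves nearly all the cargo attached, and days of incubation do not free it. Because the mechanism is unknown, its extension to HeLa and mCherry is only a suspicion. If it holds, however, the facility would distribute a brightly fluorescent standard that was really membrane-bound.

The procedure should first be tried without asunaprevir. This yields free cargo in the Cre system, where cleavage appears slow enough to allow sorting. Blot equal numbers of drug-free and drug-treated particles for mCherry, both fresh and after 24 hours at 37 °C, and select the condition with most free protein per particle. Unless incubation increases that band, delete the weekend wait and freeze at once. If neither condition suffices, try recloning with a DnaB mini-intein bearing C1A and S155D.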